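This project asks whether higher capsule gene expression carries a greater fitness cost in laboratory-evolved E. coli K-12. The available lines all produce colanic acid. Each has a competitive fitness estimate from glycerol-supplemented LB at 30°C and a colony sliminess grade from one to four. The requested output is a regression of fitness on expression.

**Predictor.** We will use measured *wza* transcript abundance. Sliminess grades will not substitute for it, because they can chiefly track polymer release. High expressers that retain their capsule could receive low grades, flattening or even reversing the fitted slope.

**Sampling.** Replicate cultures will be sampled in exponential and stationary phases under the competition conditions. Because capsule-bearing cells can escape a pellet, we will first centrifuge 1 ml at 3,300 × g for 10 minutes and record mid-depth turbidity as a fraction of starting turbidity. If any line settles poorly, all RNA will be prepared from unseparated culture.

**Analysis.** RT-qPCR values will be normalized to 16S rRNA and then the ancestor. We will regress fitness on log2 relative *wza* expression separately for each phase, with *rprA* as a second indicator of Rcs activity.

**Interpretation.** Disagreement between appearance and expression is documented in few strains, so we will plot grades against transcripts without assuming a direction. If RNA cannot be obtained, we will report only the association between fitness and appearance, leaving the cost of expression unresolved.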